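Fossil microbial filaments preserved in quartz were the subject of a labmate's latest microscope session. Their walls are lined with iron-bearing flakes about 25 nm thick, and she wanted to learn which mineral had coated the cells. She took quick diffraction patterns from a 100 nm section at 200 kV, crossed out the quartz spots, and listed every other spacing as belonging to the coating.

These patterns form as electrons pass through flake and quartz in succession, and some diffract in both. Her list may therefore include false spacings. Because 200–300 kV electrons disorder quartz faster than greenalite or siderite, she should hold a moderately spread beam over the selected area until the quartz reflections vanish, taking their double diffraction along. Only then should she record patterns for indexing. An edge-on flake showing both 7.2 Å layers and a superlattice near 23 Å indicates greenalite. Evidence for this selectivity is informal, so an unimportant filament should go first.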